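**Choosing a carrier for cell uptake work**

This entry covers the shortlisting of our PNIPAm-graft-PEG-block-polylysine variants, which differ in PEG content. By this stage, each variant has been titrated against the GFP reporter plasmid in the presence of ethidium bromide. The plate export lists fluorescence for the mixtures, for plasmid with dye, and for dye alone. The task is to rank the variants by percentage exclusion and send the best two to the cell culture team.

Subtract a polymer-plus-dye blank for every variant and concentration before ranking anything.

1. Rerun the plate with identically treated DNA-free wells (P), because these polymers can quench ethidium by around a quarter. That estimate is tentative, so measure each variant.
2. Compute accessibility as 100 × (S − P)/(D − B), where S is the mixture, D is plasmid with dye, and B is dye alone. This uncovers accessible DNA that is hidden when S equals B.
3. Rank by lowest corrected accessibility, since a stronger quencher could otherwise pass for a better carrier.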